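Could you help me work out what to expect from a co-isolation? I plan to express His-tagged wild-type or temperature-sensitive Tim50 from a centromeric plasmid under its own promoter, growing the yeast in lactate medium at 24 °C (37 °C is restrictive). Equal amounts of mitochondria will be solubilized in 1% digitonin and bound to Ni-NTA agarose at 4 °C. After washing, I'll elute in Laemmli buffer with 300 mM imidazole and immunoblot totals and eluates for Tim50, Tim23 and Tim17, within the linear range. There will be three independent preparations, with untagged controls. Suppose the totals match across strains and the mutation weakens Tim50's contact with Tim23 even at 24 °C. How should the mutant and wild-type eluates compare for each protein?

The mutant and wild-type eluates should contain about the same amount of Tim50, but the mutant eluate should contain less Tim23 and less Tim17. The untagged controls should show little or none of the three.

Tim50 is captured through its His tag, so its recovery does not depend on binding Tim23. Digitonin preserves the association with the translocase, and a weaker contact means that less Tim23 stays bound through solubilization and washing. Tim17 comes along mainly through its tight association with Tim23, so the two should fall roughly in parallel. The size of the drop depends on how severe the mutation is.

Lower recovery could also arise if mutant mitochondria simply held less of these proteins, which is a reasonable thought with a temperature-sensitive allele. Your matching totals, measured in the linear range, rule that out here.

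For each preparation, divide the eluted Tim23 and Tim17 signals by eluted Tim50 and set wild type to 1. Both mutant ratios should fall below 1, reflecting weaker association even at the permissive temperature.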